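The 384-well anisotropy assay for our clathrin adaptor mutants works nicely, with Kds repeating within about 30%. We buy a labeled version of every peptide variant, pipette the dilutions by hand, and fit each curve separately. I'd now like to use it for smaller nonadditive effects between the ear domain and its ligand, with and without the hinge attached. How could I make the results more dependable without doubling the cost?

Switch to a competition assay with one labeled tracer and unlabeled peptide variants, and spend the savings on independent repeats. A 30% scatter in Kd is about 0.17 kcal/mol, which becomes 0.35 for a cycle and 0.5 for the difference with and without the hinge. Halving that scatter and running four repeats would bring the last figure to a standard error near 0.12.

1. Measure the tracer's Kd directly for every protein. Then compete using 10 to 20 nM tracer, enough protein to bind about half of it, and 16 twofold peptide dilutions starting near 100 times the expected Ki, if soluble. Include the unlabeled parent peptide to reveal any dye contribution.
2. Put all eight combinations for a hinge comparison on one plate in duplicate, with free and bound tracer controls. Use the same stocks throughout, since concentration errors then largely cancel within each cycle.
3. Make dilutions in larger volumes in a 96-well plate and transfer by multichannel. Include 0.01% Tween 20, spin the plate, and read at a fixed temperature at 30 and 60 minutes to confirm equilibrium.
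4. Fit each plate globally in log Kd with an exact competition model, since the Cheng-Prusoff shortcut is unreliable here. Share the free tracer anisotropy, but let the bound value vary by protein.
5. Repeat on four days with fresh dilutions and at least two protein preparations. Calculate couplings within each day and take your error from their spread, because fitting errors are usually optimistic.

Pilot this on one cycle you have already measured. Keep direct titrations for peptides too insoluble to compete, where your existing labeled stocks and the same plate design will still help. If a double mutant is too weak for either format, choose a milder substitution.

Check that the hinge alone doesn't bind your tracer, too, since a second weak site could masquerade as altered coupling. Coupling can also depend on peptide length even when affinity barely changes. If your ligand is a minimal motif, repeat your key cycle and a near-zero control in both constructs with natively extended, unlabeled peptides before crediting the hinge. Report a difference that disappears as specific to the short ligand.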